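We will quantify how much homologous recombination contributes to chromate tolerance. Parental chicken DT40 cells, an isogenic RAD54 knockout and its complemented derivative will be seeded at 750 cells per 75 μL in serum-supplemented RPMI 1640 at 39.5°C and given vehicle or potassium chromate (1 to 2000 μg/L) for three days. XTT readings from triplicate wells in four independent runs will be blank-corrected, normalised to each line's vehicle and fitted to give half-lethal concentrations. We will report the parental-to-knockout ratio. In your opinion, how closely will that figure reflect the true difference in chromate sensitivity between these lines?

Chicken cells could differ from human cells in chromate uptake and repair, and DT40 relies heavily on recombination and lacks functional p53. That limits extrapolation, but your ratio compares lines within one background, with complementation to tie the difference to RAD54, so species doesn't bias it.

Growth deserves more thought, because three-day XTT combines killing with slowed division. If the knockout doubles in roughly nine hours against the parent's eight, it completes eight doublings rather than nine, which might shift the ratio by 10 to 15%. That matters only if the true difference is slight. A plateau in the parental controls could also hide early inhibition and inflate the ratio. However, you start at only 10,000 cells per mL and, allowing for some lag, should finish at roughly one to three million, around the top of exponential growth. Substantial distortion would require controls to stall well before the reading, so just confirm that their signal is still proportional to cell number.

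I expect your ratio to be a good estimate of the relative sensitivity of these lines, probably within a few tens of percent, with the complemented line near the parent. Describe it as a ratio of half-inhibitory concentrations reflecting RAD54-dependent tolerance in DT40.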